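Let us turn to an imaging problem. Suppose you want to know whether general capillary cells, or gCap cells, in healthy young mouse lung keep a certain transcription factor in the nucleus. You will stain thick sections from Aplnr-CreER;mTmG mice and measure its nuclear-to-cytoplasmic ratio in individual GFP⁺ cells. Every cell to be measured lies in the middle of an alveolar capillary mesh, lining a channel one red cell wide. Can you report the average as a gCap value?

Start with where the measured cells sit: all of them are in alveolar capillaries. Aplnr-CreER also labels some arterial and venous endothelium, which matters when you pool labeled cells or interpret a knockout without locating its effects. Here, no artery, vein, arteriole or venule contributes to any reading. The other capillary cell type, the aerocyte, is essentially unlabeled, so GFP in this position identifies a gCap cell. Measure the ratios, average them for each mouse, and report the result as a gCap value.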